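An RNA biochemist would naturally assume that a protein bound to radioactive RNA will show its label at the protein's usual gel position. Sometimes, for unknown reasons, only a scarce, slower form carries it. Scoring the usual position alone then classes a real binder as inactive.

A proteomics analyst similarly assumes that digestion leaves at most two uncut sites in a peptide. After a quick, heated digest of bacterial extract, many have more, and the software never considers them. The mechanisms differ, but each procedure defines a positive so narrowly that a whole class disappears.

**Worked case**

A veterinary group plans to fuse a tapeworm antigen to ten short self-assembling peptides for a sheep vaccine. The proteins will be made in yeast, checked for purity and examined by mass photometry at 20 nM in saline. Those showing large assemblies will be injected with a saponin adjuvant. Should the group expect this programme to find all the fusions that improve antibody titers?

One measurement again controls access to the real test, so exceptions will leave no trace. Large assemblies are the expected band or permitted peptide, while fusions that associate weakly, and fall apart on dilution, form the excluded class. Any error will be toward too few useful fusions and an exaggerated link between size and potency.

The group should not count on finding them all. In mice, a fusion that is predominantly monomeric by dynamic light scattering and by size exclusion with multi-angle scattering can still be markedly more immunogenic than unfused antigen. The explanation is unproven, and extension to sheep and mass photometry is a suspicion.

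To test it, record mass without setting a minimum. Reserve groups for pure, soluble, properly folded apparent monomers, preferring peptides known to assemble elsewhere. Compare them with the assembled fusions and unfused antigen at equal dose and adjuvant. If the screen would have lost good candidates, some should beat the unfused control.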